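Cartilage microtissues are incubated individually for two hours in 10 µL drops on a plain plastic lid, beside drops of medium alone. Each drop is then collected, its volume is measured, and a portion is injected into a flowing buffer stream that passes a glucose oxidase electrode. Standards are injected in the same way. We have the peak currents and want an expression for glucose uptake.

The enzyme meets the sample only in a moving stream. Its product, hydrogen peroxide, generates the current and obeys the balance: accumulation equals production minus removal. An electrode sitting in a stagnant drop can remove peroxide so slowly that current reflects earlier glucose too, requiring enzyme-free controls and possibly a two-species fit.

Here washout is rapid, so peak height above baseline is I = S·C, where S is the standards' slope. Hence C = I/S, and each drop's glucose amount is C·V. Over incubation time t, uptake is therefore [(C·V)blank − (C·V)tissue]/t.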